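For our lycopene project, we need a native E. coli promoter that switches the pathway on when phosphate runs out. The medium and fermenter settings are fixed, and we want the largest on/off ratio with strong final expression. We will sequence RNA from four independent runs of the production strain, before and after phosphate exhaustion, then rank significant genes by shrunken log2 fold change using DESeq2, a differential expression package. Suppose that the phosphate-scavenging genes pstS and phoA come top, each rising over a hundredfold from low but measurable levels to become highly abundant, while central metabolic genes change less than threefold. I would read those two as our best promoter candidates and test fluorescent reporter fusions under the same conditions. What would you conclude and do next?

I want a promoter that is quiet during growth and strong after phosphate runs out, and I am measuring transcripts as a stand-in for it. Where could that substitution mislead me?

A huge ratio can come from dividing by almost nothing, leaving a promoter that is still weak when induced. But these baselines are measurable, the estimates are shrunken across four independent runs, and both transcripts end up highly abundant, so I can drop that. Could normalization create the rise as growth slows and the RNA pool changes? A global shift could alter the absolute ratios, but it would scale all genes alike and preserve their order. With central metabolic genes moving less than threefold, these two clearly stand apart.

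Next I wonder whether they respond to something that merely coincides with exhaustion, such as cell density or slower growth. The comparison alone cannot separate those, but I know from E. coli biology that both genes are directly activated by PhoB when phosphate is scarce. Besides, the medium and settings are fixed and I am sampling the production strain, so this is exactly the transition the promoter must respond to. How it behaves in another process does not affect my choice.

What about the step from transcript to promoter? Some of the rise could reflect RNA stability, and a cloned fragment could leak more than the native locus. Starved cells might also make plenty of message but little protein. Those are real possibilities, and they could change which candidate wins. However, reporter fusions under the same conditions ask precisely whether each fragment gives low protein output before exhaustion and high output afterward. I am only nominating candidates, and the next experiment already tests what remains uncertain.

I am confident that pstS and phoA are the best candidates from this screen, though I cannot yet say which is better. I will build both fusions as planned and take forward the one with the best on/off ratio and strong final expression.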